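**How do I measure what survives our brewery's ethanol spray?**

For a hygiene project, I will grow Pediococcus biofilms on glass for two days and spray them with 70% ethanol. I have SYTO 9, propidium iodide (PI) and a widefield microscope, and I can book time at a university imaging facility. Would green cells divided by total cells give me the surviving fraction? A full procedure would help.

It might, but first find out whether your green cells are green all the way through. Ethanol-treated Staphylococcus aureus biofilms can contain many hollow green rings, which are probably damaged yet hard to tell from filled cells by widefield microscopy. Different labs report different results, and you have another organism and an older biofilm, so treat this as something to check.

1. Grow untreated, sprayed and thoroughly ethanol-killed samples, with duplicates for plating.
2. Recover and disperse cells from the duplicates, plate dilutions, and calculate colonies per unit area.
3. Stain the others, starting with about 5 µM SYTO 9 and 30 µM PI.
4. Ask the facility for images that distinguish a cell's rim from its middle, ideally using structured illumination. This matters most, because you cannot count rings that you cannot see.
5. Inspect the two channels individually. Let I be cells with green middles and no PI, R be cells with red middles, with or without green rims, and H be hollow green cells.
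6. Look at the healthy control. If rings are common there, titrate SYTO 9 before scoring further. If well-resolved images show none in any condition, you need no ring correction.
7. Compare conditions. Rings that grow more frequent as colony numbers shrink should be scored as damaged, and the first correction to try is intact fraction = I/(I+R+H).

The difference can be large. Putting damaged rings among the living raises the estimate by a factor of 1+H/I, so it doubles when half the green-only cells are hollow.

For samples imaged only by widefield, keep plating, since nucleic acids outside cells can also give intact ones a red shell. Provided staining does not underestimate survival against those plates, you can try presenting green as a ceiling on survival and red as a floor on damage.

For the project's main survival figure, report sprayed colony counts divided by untreated colony counts.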